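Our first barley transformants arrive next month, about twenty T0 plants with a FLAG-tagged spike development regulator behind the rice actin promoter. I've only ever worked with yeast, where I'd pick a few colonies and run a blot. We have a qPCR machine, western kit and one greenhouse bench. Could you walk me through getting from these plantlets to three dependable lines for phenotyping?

Screen much as you would in yeast, but treat each plant as a separate insertion event and follow it to homozygosity. Allow about a year.

1. Pot up the plantlets, cover them for a week, and grow at about 18°C with 16-hour days. Ask which came from separate embryos, since plants sharing a callus may be clones.
2. Estimate copy number by qPCR against a single-copy barley gene, ideally with a known single-copy calibrator. Favour single copies, which segregate simply and silence less.
3. Check expression by RT-qPCR and anti-FLAG western, including wild type. Even with a constitutive promoter, some regulators are degraded in leaves yet accumulate where the native gene is active. Compare leaves with young spikes from spare tillers of a few plants with high RNA, then screen all lines at one stage in whichever tissue works. Don't discard a line on a blank leaf blot alone.
4. Bag heads and save seed from everything. Don't trust T0 phenotypes, which reflect tissue culture stress.
5. Sow 16 to 20 T1 seeds from each of your best five or six events in cell trays. Use qPCR to find homozygotes and nulls, each about a quarter, and pot up two or three of each.
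6. Confirm uniform inheritance and stable protein in T2, then phenotype three independent events, randomised alongside their own nulls.

Keep some moderate expressers, because strong overexpression of a spike regulator may reduce fertility. If homozygotes are sterile, maintain hemizygotes and genotype each sowing. Fresh grain can be dormant, so chill it on damp paper for several days first.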